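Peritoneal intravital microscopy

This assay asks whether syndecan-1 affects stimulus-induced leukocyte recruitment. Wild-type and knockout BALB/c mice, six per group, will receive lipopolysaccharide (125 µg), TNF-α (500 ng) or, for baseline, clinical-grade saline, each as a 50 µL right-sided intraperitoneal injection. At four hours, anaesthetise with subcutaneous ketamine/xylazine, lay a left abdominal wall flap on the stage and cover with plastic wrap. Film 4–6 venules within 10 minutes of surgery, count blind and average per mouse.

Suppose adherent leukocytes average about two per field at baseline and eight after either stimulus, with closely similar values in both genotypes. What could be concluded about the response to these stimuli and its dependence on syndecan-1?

Your count reports leukocytes that have stopped on a venule wall, whatever made them stop, so it is worth asking what besides the stimuli could do that. The needle and saline could irritate the peritoneum and raise the baseline. However, 50 µL of clinical-grade saline is a very mild insult, you image the side opposite the puncture, and every group gets the same injection. Even if it caused both of the baseline cells, it would not explain the additional six. To hide a response, it would have to push controls towards the stimulated level, and two against eight shows that it has not.

Preparing the flap can also activate venules. Within ten minutes, though, this mainly increases rolling through rapid P-selectin mobilisation, whereas your stimuli have had four hours to induce the chemokines and integrin ligands that support firm adhesion. Any adhesion caused by surgery alone is also included in the saline count. If the stimuli did nothing, you would see about two cells per field throughout.

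If syndecan-1 were essential, stimulated knockouts would stay near two, and if it were a major brake, you would expect them to exceed wild type at baseline or after stimulation. Neither pattern appears with either stimulus.

You could therefore conclude that lipopolysaccharide and TNF-α each raise leukocyte adhesion about fourfold in parietal peritoneal venules, and that this response does not require syndecan-1 at these doses and at four hours. Give the confidence interval for the genotype difference to show how large a modest contribution could still be. Word the conclusion in terms of adhesion, since you have not counted cells migrating into the tissue or cavity.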